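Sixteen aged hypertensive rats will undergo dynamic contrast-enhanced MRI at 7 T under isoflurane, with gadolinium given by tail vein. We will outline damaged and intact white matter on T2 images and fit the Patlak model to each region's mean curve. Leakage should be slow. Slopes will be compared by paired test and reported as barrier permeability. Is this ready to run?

Comments: The last step treats uptake by a volume of tissue as a property of its vessel walls. Wherever exchange occurs across a boundary, doubling the boundary does as much as making it twice as easy to cross.

The Patlak slope accordingly combines permeability with vessel surface. If damaged white matter has lost vessels, leakier walls could give an ordinary slope. If it has gained surface, normal walls could look faulty. The intercept, plasma volume (vp), can't resolve this, because human lesions can have fewer, wider vessels that hold more plasma per unit surface. In these rats that is only a suspicion, and even in people, labs differ on which way vp shifts.

The scans can stay, but amend the analysis:

1. Report slope and vp for both regions, and check the direction of each difference.
2. Plot slope against vp, looking for overlap, linearity and similar trends.
3. Report the regional contrast with and without vp, with confidence intervals, treating regions as repeated measures within each rat.
4. If adjustment removes the difference, leave increased permeability open, and test it by dividing slopes by separately estimated vessel surface.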